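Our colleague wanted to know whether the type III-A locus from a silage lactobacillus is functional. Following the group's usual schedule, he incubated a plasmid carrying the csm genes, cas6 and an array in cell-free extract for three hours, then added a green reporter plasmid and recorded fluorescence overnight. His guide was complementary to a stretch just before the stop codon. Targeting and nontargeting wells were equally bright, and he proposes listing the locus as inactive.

Review: The result is inconclusive, chiefly because of the schedule. Expressing the effector in advance helps Cascade, yet it can leave a working Csm complex with no visible repression. The evidence is narrow and the mechanism unknown, but this locus needs a run with all plasmids added together.

He should also add several guides near the beginning of the transcript, since an active complex may fail at a late site. Their target flanks should not pair with the crRNA tag.

At time zero, he should combine extract with 1 nM effector plasmid and 0.5 nM reporter, plus 0.2 nM polymerase plasmid and 0.5 mM IPTG for inducible T7 expression. Nontargeting and template-strand guides belong on the same plate. After reading for 16 hours at 29°C, he should calculate (targeting − blank)/(nontargeting − blank), with mix alone as the blank. A ratio reliably below one across three independent experiments, with the template-strand control near one, would support activity. Another negative would still leave the question open.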